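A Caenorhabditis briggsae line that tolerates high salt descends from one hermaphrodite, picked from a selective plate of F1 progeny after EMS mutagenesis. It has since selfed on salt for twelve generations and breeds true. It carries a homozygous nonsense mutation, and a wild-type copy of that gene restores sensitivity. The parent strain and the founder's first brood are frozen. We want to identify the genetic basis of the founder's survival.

Start with how the founder arose. Its gametes were mutagenized independently, so each new mutation was almost certainly heterozygous. Rescue suggests that the nonsense allele, a, is recessive, in which case a/+ should have died. However, a/+; b/+ can survive if two partial losses weaken the same pathway. This is nonallelic noncomplementation.

Selfing then produces a/a. If that suffices, salt no longer maintains b. Suppose b/b leaves no offspring. After n generations, b/+ has relative weight h = 1/2^n, and +/+ has accumulated (1 − h)/2. Ignoring linkage and selection for b, carriers among fertile animals are therefore

h/[h + (1 − h)/2] = 2/(2^n + 1).

By generation twelve this is about 0.05%, so today's line could pass every rescue test while lacking half the explanation.

It follows that you should sequence the first brood, unbackcrossed, against the parent. Keep heterozygous calls, including those in essential genes and at read fractions well below 0.5. Narrow them by mapping and knockdown.

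Direct evidence for such loss is thin, so rebuild the genotypes and score many animals at the original salt concentration. Survival of the double heterozygote, but neither single, supports the interaction.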